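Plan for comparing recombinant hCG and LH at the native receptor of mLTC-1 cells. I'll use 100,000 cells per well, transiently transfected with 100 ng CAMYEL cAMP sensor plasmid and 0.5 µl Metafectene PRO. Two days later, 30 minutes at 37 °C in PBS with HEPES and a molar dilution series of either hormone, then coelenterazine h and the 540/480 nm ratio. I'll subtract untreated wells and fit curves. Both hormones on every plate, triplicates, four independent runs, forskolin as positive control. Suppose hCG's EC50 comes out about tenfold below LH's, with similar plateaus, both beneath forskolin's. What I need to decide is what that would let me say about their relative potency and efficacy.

I'll start with the hormone in the dilution tube. In protein-free PBS, some can stick to plastic and never reach a receptor. Loss shared by both hormones would raise both EC50s and preserve their ratio. To create the whole gap, LH would have to be depleted about ten times more than hCG, which seems unlikely for such similar soluble glycoproteins. Adding 0.1% BSA would protect the absolute values cheaply.

The hormone that arrives binds the native mouse receptor and drives cAMP production. That cAMP can be hydrolysed, exported or bound by the sensor, so I am reading its balance at 30 minutes, and only in transfected cells. Could transfection distort the comparison? Lipid exposure might change responsiveness, and CAMYEL can buffer some cAMP. But the cells have had two days to recover, both hormones act on the same population, and the sensor cannot tell which hormone generated the cAMP. I could expect a shared shift, but I see no credible route to a tenfold selective one.

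Finally, bound cAMP becomes a change in the light ratio, which largely cancels differences in cell number and sensor expression. Here I would worry that a saturated sensor could hide unequal maxima by failing to register any excess cAMP. However, forskolin gives a larger response than either hormone, so the sensor still has room at their plateaus.

I would therefore conclude that hCG is about ten times more potent than LH on a molar basis, with similar maximal efficacy for cAMP in mLTC-1 cells at 30 minutes. I would not call either a partial agonist for falling below forskolin, which bypasses the receptor. The EC50 ratio is a functional potency rather than a binding affinity, and equal plateaus need not mean equal intrinsic efficacy if there are spare receptors.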